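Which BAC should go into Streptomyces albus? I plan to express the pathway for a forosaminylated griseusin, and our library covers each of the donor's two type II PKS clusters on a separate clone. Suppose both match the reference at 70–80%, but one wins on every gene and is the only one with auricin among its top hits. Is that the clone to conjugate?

First find which clone carries both a minimal PKS and forosamine genes, using tblastn with SpnO, SpnN, SpnQ, SpnR and SpnS. If only one does, hypothesize that it makes the whole molecule. A Streptomyces griseusin producer can lose every core-gene comparison while only its rival lists auricin among its top hits.

Labs get differing results, so check which ketosynthase transcript tracks production in matched producing and nonproducing donor cultures. Silence alone excludes neither, since expression may need an added SARP activator, in S. albus too. Conjugate the clone these checks favor, whatever its score.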